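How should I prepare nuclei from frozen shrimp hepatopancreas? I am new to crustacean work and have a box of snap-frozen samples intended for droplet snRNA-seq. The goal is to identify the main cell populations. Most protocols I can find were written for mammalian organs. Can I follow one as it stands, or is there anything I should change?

The change that matters most is dropping the Tween-20. This tissue gives up its nuclei as it thaws in buffer, so detergent hits them unprotected and can leave nothing worth loading.

Put the frozen piece straight into ice-cold, detergent-free salt-Tris buffer. Chop for a minute, then pipette for half a minute with a P1000 and half a minute with a P200. Go directly to a 40 µm strainer, then a 20 µm one, to remove debris before washing.

This advice rests on qualitative observations, so confirm on spare tissue that the stained nuclei look intact.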